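End-capture sequencing is meant to locate cuts in RNA, but the version I've been reading about accepts only monophosphate ends. In a Bacillus subtilis mutant, cuts leaving a hydroxyl appear only after something unidentified trims off two nucleotides. The true position looks empty. An empty position, then, may just hold something in an unreadable state.

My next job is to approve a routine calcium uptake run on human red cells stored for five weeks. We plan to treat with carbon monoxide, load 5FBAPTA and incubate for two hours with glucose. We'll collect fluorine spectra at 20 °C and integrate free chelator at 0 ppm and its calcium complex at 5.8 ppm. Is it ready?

This plan also trusts that no signal means no material. My equivalent of the hydroxyl end is a third species, probably calcium complex stuck to protein, which broadens into the baseline at 20 °C. Unlike the RNA end, it leaves no displaced peak in that spectrum to warn me. It seems to carry around a third of the chelated calcium, so the stored cells would look less leaky than they are.

I'll amend the protocol first. After incubation we'll wash in calcium-free saline, so that outside calcium can't reach the chelator on lysis, then freeze, thaw and acquire relaxed spectra at 37 °C. The broad peak near 7.3 ppm goes into both the numerator and denominator of the bound fraction. I'll also require that the three peaks account for the chelator loaded.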